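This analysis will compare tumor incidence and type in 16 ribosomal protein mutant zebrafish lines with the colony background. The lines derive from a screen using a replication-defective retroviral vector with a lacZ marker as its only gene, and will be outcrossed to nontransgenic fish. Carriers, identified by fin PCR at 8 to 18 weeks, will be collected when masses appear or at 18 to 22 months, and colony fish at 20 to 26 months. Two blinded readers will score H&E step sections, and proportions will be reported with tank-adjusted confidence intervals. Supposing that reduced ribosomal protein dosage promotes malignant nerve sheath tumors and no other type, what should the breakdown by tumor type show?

Your carriers differ from the colony fish in more than ribosomal protein dosage, so it is worth checking whether the other differences could shape the tumor spectrum. One is the provirus. It cannot spread and carries no oncogene, however, and outcrossing dilutes unlinked insertions. To mimic your hypothesis, independent insertions would have to activate neighboring genes that all favor the same rare tumor, which is implausible across many lines.

Age and collection method cancel less well. Carriers are taken a few months younger, or earlier still if a mass appears, so they have less time to develop ordinary late tumors. Collecting on appearance also favors large, visible growths, although sectioning the remaining fish limits that bias. These differences could modestly lower the frequency of other tumors in carriers. They are very unlikely to create a large excess of nerve sheath tumors, since the older colony fish have had longer to develop them and receive the same histology.

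You should therefore see the excess concentrated in malignant peripheral nerve sheath tumors, which should dominate in the tumor-prone lines and be rare in the colony. The lines need not be equally affected. Background types, such as seminomas, should still occur in carriers, at about the colony frequency per fish or somewhat below it. Their share of all tumors will shrink as nerve sheath tumors are added, so report each type per fish examined, with age at collection, and don't read that smaller share as protection.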